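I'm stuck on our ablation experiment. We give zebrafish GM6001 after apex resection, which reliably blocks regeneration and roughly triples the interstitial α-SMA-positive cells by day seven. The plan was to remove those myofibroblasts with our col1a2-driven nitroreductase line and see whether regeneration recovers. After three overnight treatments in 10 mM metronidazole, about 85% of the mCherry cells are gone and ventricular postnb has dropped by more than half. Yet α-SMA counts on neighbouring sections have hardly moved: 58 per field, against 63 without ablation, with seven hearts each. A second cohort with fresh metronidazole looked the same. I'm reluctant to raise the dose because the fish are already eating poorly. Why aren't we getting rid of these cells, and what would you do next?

Most likely, the α-SMA cells you are counting aren't fibroblasts and don't express your col1a2 driver. Losing 85% of mCherry cells and over half of postnb says the ablation works, so don't raise the metronidazole. After resection, zebrafish fibroblasts induce postnb and fn1a without detectably inducing α-SMA, and the extra α-SMA cells at seven days under GM6001 generally lack the col1a2 reporter, so metronidazole would spare them.

First, stain α-SMA and mCherry on the same section, using spare GM6001 hearts with and without ablation, and count around nuclei in confocal stacks, excluding vessel walls. Little overlap in unablated hearts would confirm that the line misses them. Check tcf21 too, since one reporter can miss some fibroblasts. Then consider these possibilities:

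- They may be another cell type. Injured cardiomyocytes can re-express smooth muscle genes, and mural cells express α-SMA, so co-stain with MF20 and check pdgfrb and proximity to vessels.
- They may come from endocardium, though this is unproven. Fli1 staining would be suggestive, but kdrl lineage tracing is stronger because endothelial markers can fade.
- If overlap is unexpectedly high before ablation, they may be replaced or have silenced the transgene. Collect immediately after treatment and three days later, with EdU, to look for a dip and rebound. Rebound would justify spacing out the pulses.

Meanwhile, score regeneration at 30 days with AFOG and a myocardial stain, including metronidazole-treated, nitroreductase-negative siblings, and describe the experiment as ablation of col1a2-expressing cells. Those cells also support regeneration, so failed rescue would be ambiguous. Choose a new driver only once you have identified the α-SMA population. Until then, call them interstitial α-SMA-positive cells of undetermined identity, since even "myofibroblast-like" implies a role in contraction or scarring that the stain can't establish.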